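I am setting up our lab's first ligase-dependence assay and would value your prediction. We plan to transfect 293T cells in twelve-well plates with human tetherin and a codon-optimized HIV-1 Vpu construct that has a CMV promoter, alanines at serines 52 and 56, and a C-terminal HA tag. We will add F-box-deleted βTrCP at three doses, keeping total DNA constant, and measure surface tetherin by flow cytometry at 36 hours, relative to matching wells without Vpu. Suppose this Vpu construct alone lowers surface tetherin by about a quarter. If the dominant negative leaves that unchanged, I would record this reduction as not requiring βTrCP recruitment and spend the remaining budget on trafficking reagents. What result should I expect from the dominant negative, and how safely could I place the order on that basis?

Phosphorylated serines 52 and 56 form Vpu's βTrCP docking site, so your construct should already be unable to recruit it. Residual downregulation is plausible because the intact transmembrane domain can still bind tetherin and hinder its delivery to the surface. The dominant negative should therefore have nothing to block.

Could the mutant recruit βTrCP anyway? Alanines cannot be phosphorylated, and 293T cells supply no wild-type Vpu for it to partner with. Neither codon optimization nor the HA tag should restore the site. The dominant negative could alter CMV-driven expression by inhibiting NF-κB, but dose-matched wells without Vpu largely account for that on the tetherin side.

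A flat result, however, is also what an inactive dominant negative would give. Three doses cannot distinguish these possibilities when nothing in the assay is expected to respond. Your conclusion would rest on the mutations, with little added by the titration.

Are the mutations enough to carry it? Your claim is only that this construct lowers surface tetherin without recruiting βTrCP. Both phosphoserines needed for that recruitment are absent, so whatever reduction remains is achieved without it. That holds whether the dominant negative is potent or feeble, and further work to validate the reagent could not alter the conclusion.

The purchase follows reasonably from there. Flow cytometry reports how much tetherin is at the surface, and a Vpu that still binds it could lower that amount by holding it in internal membranes. You need not know which transport step is affected before buying the reagents meant to find out.

You should therefore see about the same one-quarter reduction at every dose, with no specific rescue. A small drift could come from altered Vpu expression and would not imply that docking had returned. I am very confident about independence from recruitment, while the particular trafficking route remains open. Go ahead with the order, and enter the finding as a property of the serine 52 and 56 mutant, because wild-type Vpu does recruit βTrCP and may depend on it for its larger effect.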